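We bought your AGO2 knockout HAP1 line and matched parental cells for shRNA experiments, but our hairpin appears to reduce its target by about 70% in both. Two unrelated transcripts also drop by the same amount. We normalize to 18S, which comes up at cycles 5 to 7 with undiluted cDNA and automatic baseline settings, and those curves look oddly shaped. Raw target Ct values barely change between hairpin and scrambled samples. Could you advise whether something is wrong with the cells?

Your results point to an 18S normalization artifact and give no reason so far to suspect the cells. A true 70% knockdown would raise the target Ct by about 1.7 cycles at equal input. At cycles 5 to 7, 18S is amplifying inside the baseline window, which distorts its curves and Ct values and shifts every normalized transcript equally.

- Reanalyze the existing run with a manual baseline ending about two cycles before 18S rises, although there may be too few cycles for this. Also normalize the target to your two unrelated transcripts, which should remove the apparent knockdown.

- Rerun 18S with cDNA diluted about 1:1,000, aiming for a Ct of 15 to 18. A tenfold dilution series should give steps of about 3.3 cycles.

- For future runs, use equal RNA input and two validated references such as TBP and HPRT1, with cDNA diluted about 1:10.

The unchanged target Ct also suggests that the hairpin is doing little even in the parental cells. If that holds after correction, check delivery and selection, and test a validated positive control hairpin alongside two or three new designs.

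A working hairpin should give clear knockdown in parental cells and much less in the knockout, although other Argonautes can contribute some. If both still show equally strong knockdown, blot for AGO2 and send us the result with your lot number.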